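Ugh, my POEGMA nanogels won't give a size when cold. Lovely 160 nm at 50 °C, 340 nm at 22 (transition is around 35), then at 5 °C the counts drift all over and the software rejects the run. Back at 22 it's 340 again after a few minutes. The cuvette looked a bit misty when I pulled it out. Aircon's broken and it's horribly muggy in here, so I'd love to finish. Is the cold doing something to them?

Your nanogels are almost certainly fine, and this is condensation on the cuvette. On a muggy day 5 °C is far below the dew point, so droplets grow on the windows and scatter the beam erratically. The mist and the return to 340 nm both fit.

To get the cold measurement today:

1. Warm the holder to about 30 °C for ten minutes to dry it. Cap the cuvette and wipe the outside with lens tissue.

2. Connect dry nitrogen or dry air to the purge port, if your instrument has one, at the pressure given in the manual. Run it for five to ten minutes before cooling and leave it on.

3. Load the cuvette at room temperature, then cool with the lid shut. Don't prechill it in the fridge, as it will fog on the way over.

4. Allow ten minutes at 5 °C and take three runs. Check that the software is using the viscosity of water at that temperature, about 1.52 mPa·s, since keeping the 22 °C value would inflate the size by roughly 60%.

Expect steady counts and a size at or modestly above 340 nm, because most of the swelling has already happened by 22 °C. Somewhat lower counts are normal as the gels take up water. If they still drift, look at the windows the moment you open the lid, and dry and purge for longer if there is already mist.

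Without dry gas, silica gel sachets in the closed compartment, clear of the beam, may help if there's room, though they need half an hour or so. Otherwise, step down from 22 °C a couple of degrees at a time and stop when the counts wander, which may not take long in this weather.

If you don't need the 5 °C point today, keep your 22 and 50 °C data and get it once the aircon is fixed. Bring the holder back to room temperature before you leave so it doesn't sit wet.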